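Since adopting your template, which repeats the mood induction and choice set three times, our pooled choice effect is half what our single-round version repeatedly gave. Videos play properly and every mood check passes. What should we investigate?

Look first at whether rounds two and three are diluting a normal effect in round one. Our template repeats the induction, but that can renew the mood while its effect on choices shrinks each round. Mood checks would still pass, because they measure the feeling rather than its influence on choices. The reason for the fading is uncertain, but familiarity is one candidate. On first exposure people have to construct a preference, which gives mood room to act. Later they can use familiar features or a settled rule.

Using the trial-level data, estimate the effect and its confidence interval for each round, and test the interaction between condition and round with a mixed-effects logistic model. Code round one as zero so that the condition coefficient estimates the initial effect. A full first-round effect followed by two at a quarter of that size would give exactly your halving. Faster responses in later rounds would support familiarity. If participants switch mood conditions between rounds, also check how often they repeat their first answer, since remembered choices and lingering mood would both shrink that contrast.

The second candidate is discounting. Several videos and mood checks make the purpose obvious, and people may start correcting for their feelings. Fatigue comes third, and should show up as more lapses or button repetition. To separate these, pilot a final round that mixes old items with matched new ones. Recovery on new items implicates familiarity, while weakness on both with careful responding suggests discounting.

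If round one is already weak, compare the two versions for differences in instructions, practice, scoring and the delay between video and choices. In particular, check whether the template adds a mood rating just before the choices. Your original effect appeared repeatedly, so a lucky initial estimate is less likely.

If the effect does fade, put the critical trials in round one and preregister that contrast as primary, or return to your single-round version, and gain power through more participants. If you need later rounds, pilot a remedy first. For familiarity, try a different, counterbalanced item set in each round. For discounting or fatigue, shorten the session and move mood checks after the choices. Keep the current pooled result in your report, with the round analysis marked as exploratory.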